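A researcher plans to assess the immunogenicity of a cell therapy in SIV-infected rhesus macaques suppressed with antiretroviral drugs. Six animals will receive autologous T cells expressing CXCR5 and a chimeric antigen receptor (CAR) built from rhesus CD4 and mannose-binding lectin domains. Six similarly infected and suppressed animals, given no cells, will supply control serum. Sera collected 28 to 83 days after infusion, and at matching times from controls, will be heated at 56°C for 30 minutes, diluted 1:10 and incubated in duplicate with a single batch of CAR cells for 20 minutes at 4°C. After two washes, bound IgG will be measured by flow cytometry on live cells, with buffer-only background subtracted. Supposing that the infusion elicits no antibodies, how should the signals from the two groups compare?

Any IgG that remains on live cells after washing contributes to this signal. Subtracting the buffer-only value removes autofluorescence and detection-reagent background, but leaves nonspecific binding from serum, so a negative serum need not read zero.

The treated animals could already carry IgG that binds the cells, such as natural antibodies or infection-associated antibodies to lymphocytes. To mimic an infusion response, however, this would have to be both substantial and concentrated in the treated group. Both groups share infection, suppression and sampling times, and all sera meet the same cell batch. The CAR's binding domains are also largely self sequences. An occasional reactive animal is possible in either group, but a consistent excess in the six recipients is unlikely. Pre-infusion serum, if available, would resolve an outlier.

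Another possibility is that the CAR captures SIV envelope with anti-envelope IgG attached, or that viral antigen on the cells binds those antibodies directly. Suppression leaves very little circulating envelope, and both groups carry anti-SIV antibodies, so any contribution should be small and shared. The identical heating step likewise gives neither group more aggregated IgG by design.

If the infusion elicits no antibodies, the two groups should give similar, overlapping signals, probably low but somewhat above buffer alone, with no systematic rise in the recipients. A clear, consistent excess in treated animals would support an antibody response to the infused cell product, although it would not identify which component was recognised.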